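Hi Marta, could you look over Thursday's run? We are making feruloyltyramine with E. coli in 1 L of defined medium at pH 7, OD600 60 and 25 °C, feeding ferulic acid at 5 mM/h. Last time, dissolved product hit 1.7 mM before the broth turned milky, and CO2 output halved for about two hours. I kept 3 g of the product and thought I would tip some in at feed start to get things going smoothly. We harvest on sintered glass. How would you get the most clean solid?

The usual move is to seed, as you propose, but in this culture it tends to clog the filter. It flattens the concentration spike without preventing the respiration drop or raising the titer, although respiration may recover more readily.

Leave the saved product on the shelf. Keep your feed rate, with 10% excess tyramine, and let dissolved product overshoot. It should fall to about 0.2 mM once precipitation starts. Expect CO2 output to recover unaided within about five hours. If it stays low and substrate accumulates, slow the feed early in the run, or harvest if it is late.

Vacuum-filter that same day through 16–40 µm sintered glass, since more than two days at 4 °C impairs filtration. Wash once or twice with 30–50 mL of 2% HCl, dry, and check filtrate loss and purity by mass as well as peak area.

The evidence against seeding is thin. If unseeded broth ever fails, test seeds beside an unseeded control, judging by filtration time and recovery.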